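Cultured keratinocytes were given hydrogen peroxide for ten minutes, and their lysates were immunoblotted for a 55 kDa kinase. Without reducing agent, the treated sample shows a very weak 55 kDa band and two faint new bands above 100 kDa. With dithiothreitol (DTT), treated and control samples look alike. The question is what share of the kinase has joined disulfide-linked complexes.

Band signal is amount multiplied by detectability. If a fraction f enters complexes and the remaining monomer has detectability a relative to control, monomer loss is L = 1 − a(1 − f). Thus L equals f only when a = 1. Reversible oxidation can lower a, erasing the band while most kinase stays monomeric. Reducing the lysate restores a but destroys f.

So separate thiol-blocked lysate unreduced, soak the excised lane in DTT, run it across a second gel, and blot. Former monomer gives diagonal spot D, and former complexes give spots at the same height totaling C. Detectability now roughly cancels, leaving f ≈ C/(C + D).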